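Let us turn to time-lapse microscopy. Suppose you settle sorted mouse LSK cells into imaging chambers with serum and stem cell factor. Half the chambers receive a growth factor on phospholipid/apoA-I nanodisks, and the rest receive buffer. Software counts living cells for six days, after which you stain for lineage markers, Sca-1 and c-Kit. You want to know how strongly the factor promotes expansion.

However good your camera is, you need a third set of chambers containing empty disks. The particles alone can increase both the whole population and the number of LSK cells, so the gap between your two curves may include their contribution.

Some of you learned that HDL restrains progenitors. That lesson comes mainly from mutant or fat-fed mice and cultures stimulated with LDL, where HDL may be undoing cholesterol-driven proliferation. It does not predict what disks do alone. Would a β-catenin stain settle things? No, because the extra growth can occur with no detectable stabilization.

So give that third set the same lipids, lipid dose and apoA-I dose, and keep feeding and residual detergent alike everywhere. At the endpoint, report living cells and living cells multiplied by their LSK fraction. For each count, divide empty by buffer to get the carrier's effect, then loaded by empty to get what the factor adds. Pair these comparisons across independent experiments.

The evidence here is narrow and the mechanism unknown, so let your own chambers establish the direction and size.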